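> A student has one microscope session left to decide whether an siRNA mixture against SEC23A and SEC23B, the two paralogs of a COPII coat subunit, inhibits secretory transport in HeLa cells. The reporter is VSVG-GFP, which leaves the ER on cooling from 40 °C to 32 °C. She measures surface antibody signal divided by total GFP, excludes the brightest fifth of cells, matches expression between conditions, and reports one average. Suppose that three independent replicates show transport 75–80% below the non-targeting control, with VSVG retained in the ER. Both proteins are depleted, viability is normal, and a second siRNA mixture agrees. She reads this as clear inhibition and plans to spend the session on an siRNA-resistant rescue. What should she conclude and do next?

The question is whether anything between transfection and the final average could produce this drop without a transport defect. The siRNAs first deplete both SEC23 paralogs, which she has confirmed, so compensation by an untouched partner is not an issue. Severe depletion might kill cells and leave odd survivors, but viability is normal.

VSVG then accumulates in the ER at 40 °C and folds on cooling, after which it needs COPII to leave. Knockdown cells might make less reporter and therefore show less surface staining. However, she divides by total GFP and matches expression, so that cannot reasonably explain a 75–80% reduction.

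At the surface, the antibody reports only what has arrived. A staining failure or faster internalization could lower that signal, but neither would leave the GFP in the ER. The retention she sees is independent of the antibody and sits exactly where loss of SEC23 should stop the cargo.

Next she discards the brightest fifth of cells. If the phenotype depends on cargo load, this could change its apparent size, and it would matter greatly had she found no effect. Here the block is strong in the remaining four fifths at matched expression. Likewise, one average could hide a mixture of fully blocked and unaffected cells, but a fall this large requires most of the normal transport to be lost. Reanalysing the distribution would refine the description without changing the answer.

That leaves an off-target effect. Agreement from a second mixture across an already reproducible result makes this unlikely, and rescue is the most direct remaining test. An incomplete rescue would need cautious reading, since the amount of restored SEC23 matters, but it would not erase the inhibition already measured.

She can conclude with high confidence that the mixture inhibits secretory transport of VSVG at ER exit, very probably through loss of SEC23. Her reading is sound, and she should spend the last session on the siRNA-resistant rescue, using the same analysis.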